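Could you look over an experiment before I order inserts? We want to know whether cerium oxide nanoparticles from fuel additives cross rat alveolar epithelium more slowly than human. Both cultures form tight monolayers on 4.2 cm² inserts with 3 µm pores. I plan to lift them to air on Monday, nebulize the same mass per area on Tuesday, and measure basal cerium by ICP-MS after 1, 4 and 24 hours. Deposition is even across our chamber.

Add a measurement of the liquid lying on the cells on Tuesday. Each culture makes its own layer overnight, and depths can differ severalfold. A deeper layer dilutes the cerium and lengthens its journey, which basal samples alone could present as a species difference in transport.

1. Seed about ten extra inserts per culture, and keep them out of barrier assays that wet the surface. Drain all inserts identically, note the time, and gently scrape away cells growing underneath.

2. When exposure is due, collect the liquid from the extras with a micropipette, without rinsing. Depth in µm is 10 × volume (µL) / area (cm²), so 21 µL would mean 50 µm on your inserts. Report the mean and standard deviation. Below about 10 µm, give an upper bound or use confocal imaging.

3. Measure the liquid your nebulizer deposits and add its depth. Compare starting concentrations, calculated in µg/mL as 10 × dose (ng/cm²) / total depth (µm).

4. Pilot several doses, since crowding in a thin layer may promote agglomeration. Choose one with quantifiable basal cerium in the range where the fraction crossing is independent of dose in both cultures.

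5. Straight after nebulizing, wash the undersides and move the inserts to fresh plates, because mist can bypass the cells.

6. At each timepoint, collect basal medium, two pooled apical rinses, and cells as three separate samples. Check their total against deposition in empty wells. Recovering roughly three quarters is realistic.

7. Read the curves beside the depths. If the wetter culture holds cerium in its rinses longer and then catches up, suspect the liquid.

The evidence that depth causes such lags is thin and may not carry over to cerium oxide. Before claiming a species difference, equalize the depths, recheck the barriers, and see whether the lag survives.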